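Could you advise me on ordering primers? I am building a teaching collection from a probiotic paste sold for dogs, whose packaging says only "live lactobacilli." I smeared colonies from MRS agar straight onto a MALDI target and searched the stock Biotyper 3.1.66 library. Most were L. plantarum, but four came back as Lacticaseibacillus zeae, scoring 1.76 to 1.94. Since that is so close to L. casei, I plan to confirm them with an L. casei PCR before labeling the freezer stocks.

Order L. rhamnosus primers first. With direct smears of probiotic isolates on that library, an L. zeae match between 1.7 and 2.0 most likely means L. rhamnosus. Your guess has taxonomy on its side, but L. rhamnosus can miss its own entries even though the library holds thirteen of them.

Choose an assay known to exclude L. zeae and L. casei. Run known L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives. While you wait for delivery, respot the four isolates with 70% formic acid, which may improve their spectra.

Confirm each positive with an independent assay, such as a PCR against another target. If an isolate is negative and its DNA is amplifiable, move to L. casei and L. paracasei assays, and then to housekeeping gene or genome sequencing.

The evidence for this pattern comes from one laboratory and may not cover the strains in pet products. Keep the stocks under isolate numbers until your own tests settle their names.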